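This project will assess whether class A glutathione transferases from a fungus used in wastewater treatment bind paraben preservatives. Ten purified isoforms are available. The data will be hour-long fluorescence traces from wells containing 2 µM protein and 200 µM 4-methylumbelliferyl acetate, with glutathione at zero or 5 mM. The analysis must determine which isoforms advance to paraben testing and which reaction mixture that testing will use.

Selecting for glutathione-dependent signal is the natural first choice, but it would exclude isoforms that work slowly alone and become undetectable with glutathione. Since others are stimulated, we will analyse the conditions independently. For each, net rate will equal the initial slope minus that of its matched enzyme-free blank. A clearly positive value in either will establish activity. Paraben binding will be estimated from inhibition at zero glutathione, with quenching checked against product standards. Because evidence across fungi is sparse, we will also require an inactive mock purification and product exceeding enzyme concentration.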